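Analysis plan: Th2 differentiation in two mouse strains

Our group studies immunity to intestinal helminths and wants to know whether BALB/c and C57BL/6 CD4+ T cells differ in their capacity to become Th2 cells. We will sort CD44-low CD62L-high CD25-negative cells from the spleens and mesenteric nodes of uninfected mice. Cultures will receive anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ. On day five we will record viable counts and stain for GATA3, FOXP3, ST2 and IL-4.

Anti-CD3/CD28 becomes a problem when Th2 cells already primed by helminth infection are being grown toward an ST2+ tissue-like state. It then reduces their frequency and number, and IL-2 plus IL-33 alone is the better culture. Our cells are naive and come from uninfected donors. They need receptor stimulation and IL-4 to differentiate and would barely respond to those two cytokines alone, so standard polarization will proceed as planned.

The primary outcome will be the percentage of live CD4+ cells that are GATA3+FOXP3−. Secondary outcomes will be their absolute number and the percentage producing IL-4 after PMA/ionomycin. Cells activated without polarizing additions will provide a baseline for each donor.

Both strains will be cultured in every run with the same reagent lots. We will average replicate wells, treat each mouse as the experimental unit, and estimate the strain difference with a 95% confidence interval, adjusting for run. ST2 will be reported descriptively, and low expression will not count as failed differentiation.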